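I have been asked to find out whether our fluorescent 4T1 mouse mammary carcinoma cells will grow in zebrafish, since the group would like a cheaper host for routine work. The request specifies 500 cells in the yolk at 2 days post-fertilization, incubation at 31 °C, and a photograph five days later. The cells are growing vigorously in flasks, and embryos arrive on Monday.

Yolk grafts can grow, idle, or fade even when the same cells flourish elsewhere. They can also reverse course: B16 melanoma can roughly double, then crash at 5 to 6 days post-fertilization. Dexamethasone prevents that crash, hinting at host immunity. My single photograph could therefore wrongly say "no growth." Since labs' experiences conflict, I'll check yolk and perivitelline grafts side by side, imaging daily from injection. With B as summed area × mean intensity, I'll report B(final)/B(0), switching to B(peak)/B(0) and B(final)/B(peak) only if a peak actually appears.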